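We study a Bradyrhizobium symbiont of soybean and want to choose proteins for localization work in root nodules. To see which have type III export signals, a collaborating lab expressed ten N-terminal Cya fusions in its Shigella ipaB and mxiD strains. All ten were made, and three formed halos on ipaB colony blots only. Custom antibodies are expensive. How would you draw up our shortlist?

Keep the three, and have the other seven assayed in liquid, because haloless fusions may still be secreted. Request Cya immunoblots of log-phase pellets and 25-fold concentrated supernatants from both strains, checking each for lysis (cAMP receptor protein) and working ipaB secretion (IpaD).

Compare (S/c)/(S/c + P) with known secreted and cytosolic fusions, where S and P are supernatant and pellet intensities and c is their ratio of culture volumes loaded. Add candidates with a clear fraction exported only by ipaB, disregarding traces from very abundant fusions. Delivery in nodules will still need demonstrating.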